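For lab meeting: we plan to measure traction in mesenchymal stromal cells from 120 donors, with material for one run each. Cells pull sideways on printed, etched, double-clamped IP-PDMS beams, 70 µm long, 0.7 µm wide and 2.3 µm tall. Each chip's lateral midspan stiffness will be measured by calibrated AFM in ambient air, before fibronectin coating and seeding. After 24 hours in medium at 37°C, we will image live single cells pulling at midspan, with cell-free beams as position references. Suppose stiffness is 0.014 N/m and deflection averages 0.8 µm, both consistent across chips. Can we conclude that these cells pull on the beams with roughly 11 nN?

The multiplication works: 0.014 N/m times 0.8 µm is 11.2 nN. That deflection is readily resolved, reference beams remove drift, and both calibration and cell loading are lateral and at midspan. What I need is for the stiffness in air to hold in warm medium.

For sideways bending, the second moment of area is 2.3 × 0.7³/12, or about 0.066 µm⁴. Using my recollection of roughly 15 MPa for IP-PDMS, 192EI/L³ gives about 0.00055 N/m. The measured stiffness is 25 times larger. Either processing has raised the effective modulus to nearly 400 MPa, or the beam behaves mainly as a taut string. Etching could stiffen the surface, but shrinkage between fixed anchors makes tension a very plausible explanation.

For a string, stiffness is about 4T/L, implying a tension near 0.25 µN. Over a 1.6 µm² cross-section, that corresponds to a strain of about 1%. Deflecting the midpoint by 0.8 µm adds only about 0.03%, so stretching by the cell barely affects linearity. A thin, hydrated fibronectin coat should also add little stiffness.

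However, a 1% prestrain is easily altered. Silicone expands by roughly 0.03% per degree, so warming by 15°C on a rigid substrate could remove nearly half of it. Linear swelling of just 0.5% in medium could remove the rest, and a day of warm soaking may allow further relaxation. Stiffness could therefore fall by anything from about twofold to more than tenfold. Every chip would shift similarly, so consistency offers no reassurance, and reference beams could lose most of their tension while still looking straight.

I would not conclude that the cells pull with 11 nN. Although the size of the error depends on my recalled modulus and the unknown swelling, there is a serious risk of a severalfold overestimate. Before using any donor's only sample, I would move the AFM calibration to coated, cell-free beams in medium at 37°C after 24 hours of soaking, and calculate forces from that stiffness.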